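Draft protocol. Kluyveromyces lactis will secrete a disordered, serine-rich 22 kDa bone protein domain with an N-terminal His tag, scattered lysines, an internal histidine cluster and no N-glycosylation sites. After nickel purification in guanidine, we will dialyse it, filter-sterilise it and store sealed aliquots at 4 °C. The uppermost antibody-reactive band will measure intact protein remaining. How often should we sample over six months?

Comments. Microbial growth is the obvious concern, but sterile, sealed aliquots cover that.

The weaker point is that migration alone certifies the starting material. A size measurement lumps together whatever travels alike. Thus a lipid-linked oligonucleotide can remain in an albumin-sized plasma peak when albumin is absent, possibly carried by another protein of similar size. Your uppermost band could likewise hold something unexpected, giving a fine shelf life for protein that was never whole.

In Pichia, O-glycans can make a truncated, disordered protein run far above its full calculated mass. Such fragments can bind nickel in guanidine without a tag, probably through native histidines. For your host and protein this is only a suspicion, so settle it before fixing dates.

1. Blot fresh material with both anti-tag and anti-target antibodies, ideally alongside a C-terminally tagged version.
2. Obtain Edman starts for all major bands. Allow 110 Da per residue from each start to the construct's end for the maximum polypeptide mass.
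3. Test for sugars by periodic acid–Schiff staining and α-mannosidase, with an enzyme-only lane.
4. Begin monthly sampling once both ends of the tracked species are confirmed.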